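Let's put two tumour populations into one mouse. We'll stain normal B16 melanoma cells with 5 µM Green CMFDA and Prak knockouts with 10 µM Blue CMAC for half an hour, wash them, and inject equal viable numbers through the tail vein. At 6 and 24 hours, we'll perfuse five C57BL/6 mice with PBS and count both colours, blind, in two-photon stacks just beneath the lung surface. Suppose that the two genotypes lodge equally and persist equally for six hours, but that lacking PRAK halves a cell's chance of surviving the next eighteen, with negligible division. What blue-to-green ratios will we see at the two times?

We would expect a blue-to-green ratio of about 1 at six hours and about 0.5 at 24 hours. Equal numbers go in, lodge and persist, so the first count is balanced. If a fraction of the green cells then survives to 24 hours, half that fraction of the blue cells does. For illustration, 200 of each in a given lung volume might fall to 80 green and 40 blue. Since both populations share each mouse, differences in injection quality, perfusion and overall clearance largely cancel.

The dye is something they don't share, so we might wonder whether one stain kills its cells faster. To erase the difference, CMFDA would have to halve green survival by itself, and to mimic it, CMAC would have to do the same to blue cells. That would be severe toxicity for these labels. Both are designed for tracking live cells, and 5 and 10 µM for half an hour are ordinary loading conditions, normally well tolerated over a day by a robust line such as B16. The higher CMAC concentration is still comfortably within its working range.

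We also wash away free dye and match the populations by viable count, so any cells killed during staining don't skew the input. With equal persistence through six hours, we would need an injury that stays silent through staining, injection and lodging, then removes a large share of just one population overnight. Nothing about these conditions suggests that. Even a 10% survival penalty from either dye would only move the final ratio to roughly 0.45 or 0.56.

The straightforward prediction therefore holds. Allowing for counting scatter among mice, we should see **about 1:1 at six hours and about 1:2 at 24 hours**, with the fall reflecting the poorer survival of cells lacking PRAK.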